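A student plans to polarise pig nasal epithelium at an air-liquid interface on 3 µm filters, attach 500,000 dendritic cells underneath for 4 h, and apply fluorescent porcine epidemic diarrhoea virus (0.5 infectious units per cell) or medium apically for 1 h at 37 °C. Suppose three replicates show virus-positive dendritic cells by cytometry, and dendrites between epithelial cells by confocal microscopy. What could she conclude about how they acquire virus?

Let's imagine she concludes that dendrites captured the virus, and she is wrong. What could the medium control have missed? Virus might have leaked down to the dendritic cells, since a well without virus cannot reveal that route.

How big a leak would we need? A virion is roughly 100 nm across, so junctions loosened enough to pass ions would still largely exclude it. We would need actual gaps. A layer that holds an air-liquid interface should have few, dendritic cells can extend processes while preserving the seal, and one hour is too short for damage from replication. With a modest dose diffusing slowly, leakage is probably a minor contributor.

Could the epithelium hand virus over instead? We can exclude newly made virus at one hour. Transcytosis is possible, but usually moves only a small fraction of an inoculum that quickly.

So we can conclude that the dendritic cells acquire apically applied virus and reach into the epithelium, with sampling by those dendrites the likeliest route, though not proven to be the only one. To call it direct capture, she should find labelled virus on processes reaching the apical surface, with continuous junctions around them. To say virus induces the dendrites, she needs more of them than with medium alone.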